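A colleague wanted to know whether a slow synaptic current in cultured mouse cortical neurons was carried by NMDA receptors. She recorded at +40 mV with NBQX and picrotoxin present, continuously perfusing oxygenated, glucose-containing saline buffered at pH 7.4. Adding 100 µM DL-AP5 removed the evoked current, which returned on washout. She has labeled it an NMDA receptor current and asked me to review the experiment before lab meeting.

The L-isomer in DL-AP5 potentiates the acid-sensing channel ASIC1a when mild acidity partly activates it, at roughly pH 6.6 to 7.2. In that range, the racemate can enlarge acid-evoked currents, and one should use pure D-AP5 with an ASIC control. Her cells, however, were continuously perfused at pH 7.4, where the direct effect is negligible. They also had oxygen and glucose throughout, so the glutamate buildup that blockers can aggravate during deprivation is not at issue.

Her choice of antagonist and her interpretation are both sound. The 100 µM racemate supplies 50 µM D-AP5, a standard blocking concentration, and recovery on washout argues against rundown.

She should finish in the ordinary way by checking that series resistance stayed stable, averaging sweeps from each period, and subtracting the trace in AP5 from the baseline trace. She can then report the amplitude and decay of that difference for each cell as the NMDA receptor current. I told her that nothing needs repeating.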